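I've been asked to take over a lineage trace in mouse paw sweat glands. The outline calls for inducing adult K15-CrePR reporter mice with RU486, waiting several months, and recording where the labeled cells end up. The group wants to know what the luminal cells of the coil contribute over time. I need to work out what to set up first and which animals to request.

Label appears wherever Cre recombines the reporter, and daughter cells inherit it. In adults, this driver marks myoepithelial cells alongside luminal ones within a two-day course, so I couldn't assign descendants to either. Induction at postnatal days 5–9 is reportedly luminal-only, though experience differs across labs. I'll try it with our reporter and dose, house vehicle controls apart, and count labeled cells against K8 and p63 on day 22. I want good luminal labeling with myoepithelium and controls essentially blank. My first request will be for pilot litters.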